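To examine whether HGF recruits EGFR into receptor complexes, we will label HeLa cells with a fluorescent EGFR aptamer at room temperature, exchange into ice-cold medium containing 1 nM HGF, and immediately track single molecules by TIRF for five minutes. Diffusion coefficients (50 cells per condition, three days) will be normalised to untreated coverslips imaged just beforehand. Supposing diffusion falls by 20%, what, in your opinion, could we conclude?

You could conclude that EGFR moves more slowly after the medium exchange, but not that HGF caused the slowing or recruited EGFR into complexes. Cooling alone could produce the whole 20% fall.

The treated cells receive ice-cold medium immediately before imaging, while the untreated coverslips, as described, receive no matching exchange. Temperature therefore changes together with HGF. For this to be harmless, the cells would have to return to within a degree or two of the control temperature before most tracks were collected. The dish and objective will warm them, but that takes minutes, and your recording covers only the first five.

The likely size of the effect is also troublesome. Water is roughly 50% more viscous at 4 °C than at room temperature, and membrane viscosity, which matters more for a receptor, is generally at least as sensitive. As a rough estimate, being 5 to 10 °C colder could slow diffusion by the amount you propose, in the same direction as complex formation. Cold also slows MET signalling and trafficking, so it may suppress the response you are looking for. Fifty cells on each of three days will improve precision, but every repeat carries the same bias, and normalising to the untreated coverslips preserves it.

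Add HGF in medium equilibrated to the imaging temperature, and compare it with an identical vehicle exchange, alternating the order of conditions. If cold is needed to limit internalisation, hold both groups at the same measured temperature throughout. A slowing that persists against this control, and disappears with MET inhibition or knockdown, would show that HGF reduces EGFR mobility through MET. To attribute that specifically to receptor complexes, you would then need evidence of association, such as two-colour co-tracking of EGFR and MET or FRET.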